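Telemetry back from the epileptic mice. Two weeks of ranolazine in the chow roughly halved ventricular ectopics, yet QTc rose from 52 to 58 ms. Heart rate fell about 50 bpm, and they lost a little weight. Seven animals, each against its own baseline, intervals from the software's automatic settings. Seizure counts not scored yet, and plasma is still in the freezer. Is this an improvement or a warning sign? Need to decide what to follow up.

It is a provisional improvement. The QTc rise needs checking, but the slower heart rate and automatic measurements make it the less trustworthy result.

There are three main explanations, in the order I'd suspect them:

- The measurement or correction is misleading. Software often misplaces the end of the mouse T wave, and QT in conscious mice depends only weakly on rate. Bazett-type formulas tend to lower QTc as rate falls, though, so a rise that survives manual checking deserves attention.
- The mice are eating less. Unpalatable chow could cause weight loss, cooling, bradycardia and longer QT together. Check food intake, plus temperature and activity if your transmitters log them.
- Ranolazine is really lengthening the interval. It does so in people through IKr block. That current contributes little in adult mouse ventricle, yet 30 µM ranolazine can still lengthen action potentials in mouse myocytes, possibly by blocking other potassium currents. Whether chow dosing does this is uncertain, so see whether the rise tracks plasma levels. Check QRS too, because sodium channel block can lengthen QT by slowing conduction.

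Start by remeasuring raw QT and QRS blind, averaging 50 to 100 clean beats per segment at matched heart rates and times of day, away from seizures. Plot QT against RR for each mouse. If baseline and treatment overlap, the rise was an artifact. An upward shift means real prolongation, which you can then compare with temperature. Verify the ectopics by eye too, and check that one or two animals aren't driving the fall.

Next, score the seizures, since fewer seizures could reduce ectopy without any direct cardiac action. Then assay the plasma. Roughly 2 to 6 µM is the human therapeutic range, but mice clear ranolazine quickly and feed at night, so daytime samples may understate exposure.

If the benefit holds, run a crossover with pair-fed control chow and a week's washout, because baseline comparisons can't separate drug from time. I'd call it a warning, and lower the dose, if QT stays long at matched rate and temperature, QRS widens, or you find new AV block or ventricular tachycardia.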